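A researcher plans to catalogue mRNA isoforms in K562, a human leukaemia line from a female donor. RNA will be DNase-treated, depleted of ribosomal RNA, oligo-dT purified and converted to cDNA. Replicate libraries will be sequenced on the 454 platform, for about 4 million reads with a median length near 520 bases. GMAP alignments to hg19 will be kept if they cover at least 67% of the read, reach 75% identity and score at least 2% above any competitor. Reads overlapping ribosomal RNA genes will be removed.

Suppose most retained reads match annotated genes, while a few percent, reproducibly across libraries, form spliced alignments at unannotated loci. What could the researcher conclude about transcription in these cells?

Let's ask what could give us a spliced alignment where nothing is transcribed. The first candidate is a read from a known gene landing on a paralogue or pseudogene. A 75% identity threshold sounds permissive, and misplacement would reproduce across libraries. But the read also has to beat every competitor by 2%, which over 520 bases is roughly ten bases' worth of agreement. If the true source is in hg19, it should win or tie, and ties are discarded. Errors in 454 reads run at roughly 1%, mostly homopolymer indels, and will seldom favour the wrong copy by that much.

We could still be fooled if the true source is missing from hg19 or rearranged in K562. That may affect individual loci, but a few percent of our reads is on the order of 100,000, and it is unlikely to account for most of those. We also have a handy check, because these cells have no Y chromosome. Reads retained on Y-specific sequence give us a rough gauge of misplacement, and we should expect very few.

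What about library artefacts? Genomic DNA is reduced by DNase and oligo-dT selection, and would generally align without introns. Reverse transcriptase can jump between short repeats and mimic splicing, but those junctions rarely have canonical splice sites. We can check for GT-AG boundaries and near-perfect identity on both sides in the alignments we already have.

So we can reasonably conclude that K562 makes spliced, polyadenylated transcripts from loci absent from the annotation used, with misplacement contributing only a small minority. Many are probably low-abundance long noncoding RNAs, and some may be unrecognised extensions of neighbouring genes. We haven't established their function, their full-length structures or their expression in normal blood cells, but the evidence for transcription stands.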